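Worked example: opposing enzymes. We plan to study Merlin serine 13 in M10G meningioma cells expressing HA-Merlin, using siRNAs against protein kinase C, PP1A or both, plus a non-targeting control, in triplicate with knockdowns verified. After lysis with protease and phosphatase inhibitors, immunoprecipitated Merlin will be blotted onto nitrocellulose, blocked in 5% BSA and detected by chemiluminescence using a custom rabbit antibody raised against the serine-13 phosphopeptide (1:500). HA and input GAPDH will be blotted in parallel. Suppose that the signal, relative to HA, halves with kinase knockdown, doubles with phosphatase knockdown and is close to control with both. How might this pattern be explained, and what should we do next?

Steady-state phosphorylation reflects the balance of addition and removal. Partial kinase depletion lowers it, phosphatase depletion raises it, and slowing both similarly restores the balance. Residual kinase activity or another kinase must supply the phosphate in the double knockdown.

If this reading proved wrong despite good controls, the likeliest hidden step would be antibody recognition, since HA, GAPDH and knockdown checks cannot identify the epitope. Binding to unphosphorylated Merlin would track HA and flatten the differences, so it cannot readily produce this pattern. Recognition of a neighbouring phosphosite, such as serine 10, is possible, but that site would have to dominate the signal and respond to both enzymes. This is less likely than recognition of the immunising site.

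The enzymes could also act indirectly, through another kinase or phosphatase. Knockdowns cannot exclude that, although it would leave their opposing regulation intact.

The best reading is that protein kinase C promotes serine-13 phosphorylation and PP1A opposes it. The next step is to confirm that the signal disappears with HA-Merlin S13A and after phosphatase treatment of the immunoprecipitate. Rescue with siRNA-resistant enzymes, followed by assays with purified enzymes and site mapping by mass spectrometry, would then test specificity and direct action.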